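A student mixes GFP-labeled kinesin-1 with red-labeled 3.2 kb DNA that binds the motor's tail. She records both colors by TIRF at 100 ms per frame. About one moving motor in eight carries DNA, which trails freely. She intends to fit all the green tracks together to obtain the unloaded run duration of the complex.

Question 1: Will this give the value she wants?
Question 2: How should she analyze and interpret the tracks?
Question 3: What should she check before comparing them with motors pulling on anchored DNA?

Answer 1. A pooled fit would mostly describe bare motors and probably underestimate the complex's duration. Although drag is negligible, DNA slows diffusion, giving a detached motor time to rebind unseen. Consecutive runs then merge, so she should anticipate durations roughly a third to a half longer.

Answer 2. She should separate red-positive from red-negative tracks, fit both with the same minimum duration, and bootstrap the ratio of means. Assuming brief gaps and unchanged intrinsic detachment, τ_cargo = τ_bare/(1 − p), where p is the probability that DNA turns an escape into a rebinding. A ratio of 1.4 would imply a p near 0.3. Merged runs still fit a single exponential.

Answer 3. Evidence for the size and cause is thin, so she should confirm that velocity is unchanged, that DNA alone does not stick, and that shorter DNA or higher salt reduces the ratio. She should report both durations. Anchored DNA under tension pulls a detached motor backward, revealing any resolvable detachment as a slip, so the factor does not transfer.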